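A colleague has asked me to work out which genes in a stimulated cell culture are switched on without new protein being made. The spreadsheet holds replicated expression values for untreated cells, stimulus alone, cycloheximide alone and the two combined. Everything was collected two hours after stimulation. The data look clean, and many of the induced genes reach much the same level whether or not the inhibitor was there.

My first question is what those genes were doing before collection. If one was already rising at an hour, its response could have been halved then and restored since. Besides stopping translation of activators, cycloheximide stops translation of feedback repressors and turns on stress kinases, which may keep RNA accumulating. Clean data, proof of the block and an uneventful inhibitor control would all leave that possibility open. All I can report today is resistance at two hours, with the class undecided.

What I most need is the same comparison made when induction begins. I'll propose this sequence.

1. We follow the stimulus alone through 0.5, 1, 2 and 4 h to date each gene's first increase. If a gene only starts at 2 h, the existing measurement worries me less. Onset alone won't tell me its class.
2. We sample untreated (U), stimulated (S), inhibitor-only (C) and combined (B) cultures at that first increase and again later, usually at 1 and 2 h. We start from a 10-minute pretreatment with 20 μM cycloheximide, keeping exposure identical in B and C.
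3. I express inhibition as 1 − (B − U)/(S − U), using linear values. I skip times without significant induction, where the denominator is mostly noise.
4. I compare that with 1 − (B − C)/(S − U), which presumes additivity, and note any gene whose label depends on the formula.
5. I label a gene immediate early if it stays below 20% from the outset, counting superinduction. Early inhibition between 20% and 80% earns probable second phase regardless of the endpoint. Beyond 80%, with the inhibitor inactive alone, it is clear second phase.
6. I overlay the four time courses to see whether B starts low and later joins S.

I should tell my colleague that the percentages are conventions and the explanation for recovery is an inference. The evidence covers just one cell type and stimulus, so our overlays will have to show how much it matters here.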